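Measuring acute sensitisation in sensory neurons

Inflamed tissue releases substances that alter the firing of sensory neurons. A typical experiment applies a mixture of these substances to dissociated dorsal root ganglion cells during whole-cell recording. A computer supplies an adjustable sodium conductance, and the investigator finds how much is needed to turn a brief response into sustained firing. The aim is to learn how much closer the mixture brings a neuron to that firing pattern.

Inflammatory mediators move medium–large neurons much further towards repetitive firing than they move small neurons. The measure is g*, the lowest added sodium conductance permitting repetitive firing, divided by capacitance. It decreases by approximately half to two-thirds in the larger class and by at most a third in the smaller. Choosing small cells because many are nociceptors therefore gives a signal that is easy to overlook.

Reserve small cells for questions or targets specific to C-fibre nociceptors, which the larger, putative A-fibre cells may not represent. Small cells also suit measurements of resting depolarisation, which occurs in both classes.

Otherwise, pick neurons wider than 30 µm that spike transiently at baseline. About two in five will be unusable because no tolerable conductance makes them fire repetitively. Do not pool them with small cells.

Adjust steady current to give −65 mV. With 0.5 s steps, determine rheobase, the weakest current producing a spike, to within 50 pA. Raise a virtual NaV1.3-like conductance until more than three spikes occur during a 2 s step at that current, and divide by capacitance.

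Next, apply histamine, bradykinin and prostaglandin E2, each at 10 µM. Return the same cell to −65 mV, establish its rheobase again, and remeasure g*. Subtract this value from baseline. Absolute differences are needed because some cells now fire repetitively with nothing added. Enter their g* as zero and include them.

The size dependence is established for this mixture in dissociated skin and muscle afferents of adult male rats at room temperature. Raised extracellular potassium, by contrast, lowers g* without a clear size difference. With another preparation or stimulus, begin with about eight cells of each class and time-matched solvent controls. If neither class shifts beyond drift, check the mediators and recording conditions. If both exceed drift similarly, use either. If one clearly shifts further, build the experiment on that class.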